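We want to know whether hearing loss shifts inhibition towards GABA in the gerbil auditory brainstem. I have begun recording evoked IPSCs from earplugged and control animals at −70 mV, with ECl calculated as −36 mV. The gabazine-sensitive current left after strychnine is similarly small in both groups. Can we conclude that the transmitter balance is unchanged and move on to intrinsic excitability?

Your holding potential could conceal a shift. Despite dialysis, these currents may reverse 10–15 mV apart and some 30 mV below ECl at the extreme, leaving GABA nearly silent in both groups.

For each neuron, record IPSCs across −105 to +15 mV with and without strychnine. Plot the surviving (GABA-A) and removed (glycine) currents against corrected voltage, take both slopes at −60 mV, and compare g_GABA/(g_GABA + g_gly) between groups.

Published findings differ, so check the reversals in each group. Matching GABA-A and glycine reversals would validate your current fractions.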